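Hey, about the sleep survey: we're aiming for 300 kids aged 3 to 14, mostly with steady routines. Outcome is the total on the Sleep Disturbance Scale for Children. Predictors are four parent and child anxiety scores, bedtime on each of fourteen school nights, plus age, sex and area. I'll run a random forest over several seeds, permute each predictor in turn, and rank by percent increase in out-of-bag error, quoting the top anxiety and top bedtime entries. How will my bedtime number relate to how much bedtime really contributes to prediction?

I start with what one permutation actually does. It scrambles a single night's bedtime and leaves the other thirteen intact. In children with steady routines, those nights are near copies of one another, so the forest spreads its splits across all of them. Scrambling one damages only the splits that use that night, while the rest keep supplying nearly the same information.

Could that be large enough to matter? If the nights were only weakly related, and one carried most of the signal, the top entry might be a fair summary. Here, steady routines and the wide age range should make them strongly correlated. Each night may take roughly a fourteenth of the bedtime splits, and although importance doesn't divide that neatly, a severalfold understatement is plausible. Age can also stand in for some of the bedtime information.

The four anxiety scores will share credit too, but among fewer and probably less interchangeable variables, so I wouldn't expect the distortion to cancel. Picking the highest of fourteen noisy values pushes the bedtime number up a little, but is unlikely to make up the loss. Extra seeds will only give a steadier estimate of the same diluted quantity.

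So I expect your top bedtime number to substantially understate what bedtime contributes as a whole, and anxiety could outrank it even if bedtime were equally or more predictive. Which night comes top will be largely arbitrary. I would permute all fourteen nights together, moving each child's whole set to another child, and do the same for the four anxiety scores. To see what each adds beyond age and the other predictors, I would also refit without each block and compare held-out error. Quote those block results, and avoid summing the individual importances, since they aren't additive.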